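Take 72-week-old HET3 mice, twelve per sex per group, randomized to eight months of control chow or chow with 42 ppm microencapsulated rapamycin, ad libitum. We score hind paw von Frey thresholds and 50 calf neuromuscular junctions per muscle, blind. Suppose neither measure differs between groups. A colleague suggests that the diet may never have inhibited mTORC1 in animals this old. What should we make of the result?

I first ask what could stop the drug between the hopper and its target. Rapamycin degrades during chow preparation and in stomach acid, but the enteric microcapsule is there to protect it. At roughly 3 to 5 g of food daily, these mice receive about 4 to 6 mg/kg per day. That is three times the standard 14 ppm dietary level, which is biologically active in HET3 mice even when started later in life. Free feeding makes exposure fluctuate, and males tend to have lower blood levels, but eliminating inhibition would take a major loss of intake or potency over months. Age gives me no reason to expect either.

Next I consider what else the diet does. The capsule polymer is essentially unabsorbed and present in small amounts, so I would not expect it to affect nerves even if the control chow lacks empty capsules. Rapamycin itself can impair glucose tolerance and reduce weight, which might alter paw withdrawal. To explain this result, though, those effects would have to cancel a sensory benefit almost exactly, while junction morphology also stayed unchanged. That seems unlikely.

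Then there is the handling. Mesh floors and repeated probing affect thresholds, while dissection, fixation and staining can distort junctions. Both groups receive the same treatment, and I see no interaction with rapamycin that would selectively erase a benefit. These steps mainly add scatter.

I would read this as a real negative result: eight months of this regimen, started at 72 weeks, did not detectably change mechanical sensitivity or calf junction morphology. I would give confidence intervals based on the mice surviving to about two years, since modest benefits remain possible. Blood rapamycin or phospho-S6 in banked nerve and muscle would document exposure or inhibition, but failed dosing is an improbable explanation and does not justify discarding the result.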